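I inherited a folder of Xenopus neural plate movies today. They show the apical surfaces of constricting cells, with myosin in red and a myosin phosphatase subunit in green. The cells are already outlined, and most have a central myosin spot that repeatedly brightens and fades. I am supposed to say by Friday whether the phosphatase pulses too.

A spot brightens when protein either enters the focal plane or shifts within it. Phosphatase shifts within the plane in fly follicle cells, so cell-wide averaging cancels gains against losses. Frog cells may differ, so I need both scales. I'll put a small square inside each cell's time-averaged myosin spot, ignoring green, and keep it fixed relative to the cell. Then I'll compare its bleach-corrected, mean-normalized traces with the whole outline's. Phosphatase pulsing locally with a flat total suggests redistribution, while pulsing in both suggests net recruitment.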